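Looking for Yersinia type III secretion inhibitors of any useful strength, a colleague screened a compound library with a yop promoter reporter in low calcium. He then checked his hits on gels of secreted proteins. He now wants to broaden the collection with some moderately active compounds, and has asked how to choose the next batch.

The natural first move is to loosen the reporter cutoff, but that is likely to add mostly noise. Transcription seems to fall only when secretion drops by around 70% or more, so moderate inhibitors may have left no signal.

He should instead measure secretion across the entire library. Pregrow a YopM–β-lactamase strain in low calcium at 26 °C, then incubate 25 µl cultures with about 50 µM compound for two hours at 37 °C. After centrifugation, react 10 µl of supernatant with 10 µl of 500 µg/ml nitrocefin for 30 minutes and read absorbance (A) at 490 nm. Compute 1 − (A_compound − A_null)/(A_vehicle − A_null), using a secretion-null control and adjusting for density.

He should pursue repeatable effects that exceed replicate noise, aiming down to about 30%, regardless of the reporter. Toxicity tests, an enzyme counterscreen and gels of native proteins then weed out artefacts.

The feedback threshold is poorly established, so before starting he should titrate strong and partial inhibitors and compare both readouts with gels.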